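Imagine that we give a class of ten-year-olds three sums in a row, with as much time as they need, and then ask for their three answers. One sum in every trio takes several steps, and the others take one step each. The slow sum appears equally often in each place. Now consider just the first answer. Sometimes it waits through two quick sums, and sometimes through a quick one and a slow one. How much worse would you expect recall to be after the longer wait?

You may see surprisingly little difference, even if the children really are forgetting.

Write out the orders: long-short-short, short-long-short and short-short-long. The first answer gets its brief wait only when it comes from the long sum. And children aged 7 to 11 recall answers to long sums worse than answers to short ones. That holds with positions counterbalanced, and when we score against whatever answer the child gave. It holds even though an answer's wait only begins once its sum is finished.

So we have compared a hard answer after a short wait with an easy answer after a long wait. If the effects add, one offsets the other, and we underestimate forgetting.

Why is that answer harder? Perhaps running totals compete with it, or perhaps the effort leaves it weakly encoded. The cost belongs to the whole package of steps, time and presumably effort, and we proceed the same way under either account.

First, count the share of long-sum answers in each delay condition. Here it is all against none, so we must deal with it.

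Second, estimate the cost by comparing long-sum and short-sum answers in the same place with the same sums afterwards. Third place is simplest, since nothing follows. Later sums cannot explain a deficit there, although the earlier sums do differ. An absence of any gap there wouldn't clear the other places.

Third, compare delays between like answers. Take the second answer in long-short-short and in short-short-long. Both come from short sums, and they wait for different times. Alternatively, model position, own length and later length together. If removing own length shrinks the forgetting estimate, that suggests masking.

Finally, when you build your own version, toss a coin for each sum's length, let the number of long sums vary between lists, and measure the cost to the sum's own answer directly.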